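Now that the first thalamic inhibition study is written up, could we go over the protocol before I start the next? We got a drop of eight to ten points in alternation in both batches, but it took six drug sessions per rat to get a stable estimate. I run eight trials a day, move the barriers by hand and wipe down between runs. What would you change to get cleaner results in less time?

I'd get more trials out of each drug session. With eight trials, one choice moves the score by 12.5 points, which is more than your whole effect. At 80% correct, sampling error is about 14 points per session, falling to about 8 with 24 trials. Two or three longer sessions could therefore give you roughly what six did.

I'd also add a rotated condition, since wiping leaves visual and tactile cues that can help impaired rats compensate. Turn a cross maze 90° or 180° unpredictably between sample and choice, reblocking it to form a T. Define the start and correct goal by room position, match delays across conditions, and give at least four drug-free rotation sessions first. It may not enlarge your effect, so pilot it against the standard version.

For more trials, an alternative is to add return arms, making a figure-eight maze where the rat brings itself back to the start, though maze cues remain usable. Hold it there for 10 to 30 seconds, because continuous alternation without a delay can become insensitive to memory circuit manipulations. Use pulley or servo doors and 45 mg pellets to limit satiety, and clean between rats, removing urine as needed.

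Pilot this in a few animals, aiming for 24 to 40 trials within your drug window. Compare early and late trials, since massed runs increase interference, and confirm that the inhibition effect survives the change in task. Set the delay so vehicle performance is around 80 to 85%, then run counterbalanced drug and vehicle sessions blind, and analyze individual trials with a mixed logistic model.

If you need a direct comparison with the first study, keep the present task, add remote doors and run 16 trials a day. That should roughly halve the drug sessions with less risk.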